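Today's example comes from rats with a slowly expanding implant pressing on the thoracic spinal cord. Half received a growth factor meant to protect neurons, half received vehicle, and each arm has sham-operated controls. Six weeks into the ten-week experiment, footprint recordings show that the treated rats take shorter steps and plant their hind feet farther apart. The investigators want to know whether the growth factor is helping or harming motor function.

Most of you would rank the groups by their footprints and conclude harm. But a treatment can preserve movement while heightening pain, and sore rats may take short, wide steps, reversing your ranking. So measure touch and heat sensitivity alongside gait. Then judge motor capacity against matched shams by swim speed, since water unloads the paws, and by rotarod, saved for the endpoint because training might act as rehabilitation. Better performance with greater sensitivity suggests guarding. The evidence is limited and comes from mice, so check whether a non-sedating analgesic restores the stride.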